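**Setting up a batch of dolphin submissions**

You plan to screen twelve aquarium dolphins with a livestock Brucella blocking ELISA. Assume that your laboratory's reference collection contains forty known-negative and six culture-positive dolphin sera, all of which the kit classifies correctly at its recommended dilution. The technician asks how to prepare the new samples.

**Check:** Extra dilution is called for when livestock settings make brucellosis-free dolphins read positive. INgezim Brucella Compac 2.0 does this at its 40% cut-off in about one in four presumed uninfected zoo dolphins at 1:5 and one in fifteen at 1:10, and the working remedy there is 1:20. Your reference sera, however, already fall on the correct sides of the threshold. There are no false positives to remove, and thinning the serum further could sacrifice weak true positives.

**Action:** Run all twelve at the manufacturer's dilution and cut-off.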